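Can a weak result come from too much treatment? Chemists tag ketones in river organic matter by converting them to amines. A large excess of reagent, for unknown reasons, labels about as poorly as too little, so the sample looks short of ketones.

Similarly, bacteria are sonicated to make extracts that synthesise protein. Excessive sonication lowers activity, possibly by releasing interfering debris, so a good strain can look unproductive. In both cases, overdoing the preparation misrepresents the material.

**Exercise**

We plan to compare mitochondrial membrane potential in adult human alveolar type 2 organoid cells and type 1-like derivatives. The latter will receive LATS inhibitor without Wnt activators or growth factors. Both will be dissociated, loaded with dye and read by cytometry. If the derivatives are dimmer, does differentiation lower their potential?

**Solution**

That would not follow. Only one group gets the forceful preparation, which could itself depress the reading. Withdrawal plus inhibitor corresponds to the excess reagent or sonication, though no shared mechanism is known. It can produce unhealthy organoids that resist dissociation, so injury could pass for a type 1 trait.

Add the inhibitor to complete expansion medium, because AGER induction needs no withdrawal. Try 10 µM TRULI for seven days, then digest in TrypLE for up to thirty minutes, inspecting every four. Rewarm before loading dye and confirm a clear uncoupler response. Validate AGER gating in this mixed culture, and include type 2 controls digested for equally long before attributing any remaining difference to these largely transitional cells.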